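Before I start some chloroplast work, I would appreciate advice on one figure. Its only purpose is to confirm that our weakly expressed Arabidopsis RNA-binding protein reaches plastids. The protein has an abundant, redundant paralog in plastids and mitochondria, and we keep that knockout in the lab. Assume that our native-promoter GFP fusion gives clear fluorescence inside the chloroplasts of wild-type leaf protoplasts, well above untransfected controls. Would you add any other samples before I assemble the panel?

Imaging a native-promoter fusion in wild type alone is the usual approach, and its weakness is that it can miss a compartment when a scarce protein has an abundant, redundant paralog. That matters when you want every destination listed.

You are asking only about plastids, and on your assumption they are already clearly labelled. Finding another location would not change that answer, so you need neither the knockout nor a stronger promoter. Show GFP and chlorophyll in a single confocal section beside the untransfected control, and conclude that the protein reaches plastids.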